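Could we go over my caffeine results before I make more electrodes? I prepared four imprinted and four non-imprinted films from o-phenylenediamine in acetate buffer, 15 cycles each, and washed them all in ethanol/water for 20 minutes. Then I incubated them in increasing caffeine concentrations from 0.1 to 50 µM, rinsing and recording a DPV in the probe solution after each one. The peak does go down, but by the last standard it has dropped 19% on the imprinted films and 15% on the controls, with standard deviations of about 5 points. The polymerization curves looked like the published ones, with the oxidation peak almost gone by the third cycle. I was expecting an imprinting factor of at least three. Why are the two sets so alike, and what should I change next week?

Most likely both sets are showing drift or nonspecific uptake, and your four-point gap is within the scatter. The polymerization curves only confirm that an insulating film formed. Next week, try these in order:

1. Repeat the sequence with caffeine-free buffer. A similar drop means drift, so soak the films until successive blanks agree within 2%.
2. Check extraction, which should raise the imprinted peak much more than the control's. Otherwise, try methanol/acetic acid (9:1) in ten-minute washes until it plateaus.
3. Check that the extracted peak stays clearly below the bare electrode's, since binding only shows if the film still hinders the probe. Otherwise, suspect film damage or, with a ferrocene or ruthenium probe, try ferricyanide.
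4. Compare five cycles with 15, since extra cycling can trap the template.
5. If blanks are stable but controls respond, lengthen the rinse and compare at lower concentrations.

If the sets still match, try more template or switch to polypyrrole.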